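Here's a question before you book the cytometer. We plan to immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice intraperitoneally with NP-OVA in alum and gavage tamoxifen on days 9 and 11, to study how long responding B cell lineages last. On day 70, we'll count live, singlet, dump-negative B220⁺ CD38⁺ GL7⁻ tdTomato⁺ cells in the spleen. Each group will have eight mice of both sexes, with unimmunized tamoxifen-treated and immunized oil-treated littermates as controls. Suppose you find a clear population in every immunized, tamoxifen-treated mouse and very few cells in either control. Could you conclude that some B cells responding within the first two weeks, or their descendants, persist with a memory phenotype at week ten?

The inference depends on how a cell could come to be red on day 70. It, or an ancestor, must have expressed S1pr2-driven CreERT2 and recombined the reporter, after which the label is inherited without dilution. Recombination without tamoxifen could mark cells at any time, but your immunized, oil-treated mice show that this is rare. Germinal centers driven by gut or environmental antigens could also send labeled memory cells to the spleen, but your unimmunized, tamoxifen-treated mice show that they contribute little.

Tamoxifen and its active metabolites linger for a few days, so some labeling could trail past day 14. However, exposure is highest just after the day 9 and 11 doses, when the germinal center response is already well established. It is implausible that the whole surviving population descends from cells that first responded after two weeks and caught only the tail of the drug.

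Once labeled, cells may die, become plasma cells, leave the spleen or keep cycling in germinal centers. Those fates, like incomplete recombination, reduce your count and cannot create the population. Remaining germinal center cells are excluded by the CD38⁺ GL7⁻ gate, most plasma cells by B220, and labeled T cells and their conjugates by the B220, dump and singlet gates. Some counted cells may have left a germinal center only recently, but your wording includes descendants and makes no claim about how long they have been resting. Likewise, S1pr2 may mark some activated cells outside germinal centers (though results on this differ between labs), and not every labeled cell will bind NP, but you claim neither germinal center origin, NP specificity nor recall function.

So yes, with a clear population in all eight mice and very few cells in either control, there is little risk in that conclusion as you have worded it. Go ahead and book the cytometer.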